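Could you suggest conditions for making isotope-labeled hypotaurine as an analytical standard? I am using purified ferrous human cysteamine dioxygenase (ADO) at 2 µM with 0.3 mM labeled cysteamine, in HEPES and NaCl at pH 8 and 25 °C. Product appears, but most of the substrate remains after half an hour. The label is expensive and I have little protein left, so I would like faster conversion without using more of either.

Try concentrated glycerol on a small scale first. Mouse ADO works about seven times faster on dilute cysteamine in 55% glycerol, apparently because glycerol favors productive binding to the iron through both thiolate and amine. Your aqueous buffer may be giving up similar activity, but the evidence is thin and limited to the mouse enzyme.

1. Set up 1 mL pilots with 0, 500 and 688 µL of 80% glycerol, giving 0, 40 and 55% by volume. A few percent would tell you little. Deduct any glycerol arriving with the enzyme.
2. Give each 40 µL of 0.5 M HEPES at pH 8, 50 µL of 1 M NaCl and water, reserving space for the reactants. Omit sucrose, PEG-200 and BSA, which inhibit mouse ADO.
3. Mix and aerate gently throughout at 25 °C. Add enzyme, then fresh unlabeled cysteamine to 0.3 mM, and run enzyme-free controls alongside.
4. Measure initial hypotaurine formation, diluting mass spectrometry samples and calibrating at each glycerol level.

Commit your label to whichever condition proves fastest.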